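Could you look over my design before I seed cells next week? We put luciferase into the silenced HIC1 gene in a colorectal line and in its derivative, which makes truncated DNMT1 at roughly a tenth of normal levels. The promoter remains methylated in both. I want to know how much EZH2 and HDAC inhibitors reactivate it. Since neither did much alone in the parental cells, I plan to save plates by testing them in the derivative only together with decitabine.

Put the single-agent arms back, because each inhibitor alone may raise your derivative's signal around tenfold or more. Without those arms, you could wrongly conclude that their effect required demethylation. Truncated DNMT1 may preserve methyl marks while failing to assemble histone-modifying repressors, so check which binding regions yours lacks.

Begin with separate 72-hour titrations of decitabine, tazemetostat and mocetinostat in both lines. Build the latter two around 1 µM and 300 nM, respectively, and express each reading as a ratio to the same line's vehicle. I expect decitabine to lead, with both histone-directed drugs clearly active in the derivative and much weaker in the parent.

Harvest matching wells for promoter bisulfite sequencing. Only decitabine should reduce methylation. Confirm chromatin-mediated induction with qPCR of several methylated genes and promoter ChIP, looking for less H3K27me3 after tazemetostat and more H3K27ac after mocetinostat, especially in the derivative.

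Then design the combinations from your own curves. My forecast draws on just one allele and background, and the scaffolding explanation still needs testing, for example by adding back full-length DNMT1.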